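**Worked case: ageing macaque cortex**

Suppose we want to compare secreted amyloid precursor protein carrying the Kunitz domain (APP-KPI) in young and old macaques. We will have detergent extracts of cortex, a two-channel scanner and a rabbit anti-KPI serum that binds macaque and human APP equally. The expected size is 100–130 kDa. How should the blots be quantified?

Species reactivity is the obvious worry, but the serum binds macaque APP.

The weaker point is that size must identify one member of a family. Molecules that travel together and trigger the same detector get counted together. In engineered leaves, a native compound emerges from a chromatography column beside the drug precursor taxadiene and shares its main ions, mimicking higher yield.

In human cortex, anti-KPI can likewise reveal a 100 kDa band unrecognised by antibodies to secreted sAPPα or sAPPβ. Suspect it in macaques, where including it would inflate the values and could distort an age difference.

First co-probe pooled extract with a mouse cleavage-specific sAPPα antibody that recognises macaque protein. Box only the KPI band matching the upper sAPPα band, leaving out any unmatched band below. Since detergent retains full-length APP, call this APP-KPI immunoreactivity. Measure secreted forms from the upper bands given by cleavage-specific antibodies.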